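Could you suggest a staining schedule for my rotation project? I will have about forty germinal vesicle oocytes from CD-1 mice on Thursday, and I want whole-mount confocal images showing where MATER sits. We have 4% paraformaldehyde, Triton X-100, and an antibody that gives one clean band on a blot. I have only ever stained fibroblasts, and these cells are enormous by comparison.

The usual choice for big cells is overnight primary, but in paraformaldehyde-fixed oocytes it makes MATER look falsely cortical. The delay itself is responsible, so overnight blocking or storage is also unsafe.

Finish everything on Thursday. Fix for 30 minutes, permeabilize in 0.5% Triton for 30 minutes, and wash in blocking buffer. Give primary and secondary one hour each at room temperature, washing after both. Expect signal throughout the cytoplasm.

Not every lab sees the artifact, so leave ten fixed oocytes in buffer and stain them identically on Friday. Stronger rims relative to the interior would reveal it.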